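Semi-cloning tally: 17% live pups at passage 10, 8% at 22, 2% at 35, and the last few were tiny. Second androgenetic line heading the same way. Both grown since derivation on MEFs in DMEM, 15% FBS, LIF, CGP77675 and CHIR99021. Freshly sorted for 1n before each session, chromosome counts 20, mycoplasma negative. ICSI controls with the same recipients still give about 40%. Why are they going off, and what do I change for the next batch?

They are most likely losing paternal methylation at the H19 DMR and IG-DMR, probably from staying in serum, where imprints erode even with CGP77675. Tiny pups and a decline in both lines fit.

Compare both DMRs at passages 10 and 35 by bisulfite sequencing, using feeder-depleted cells and a sperm control. If methylation holds, use low-pass sequencing to find copy number changes that counts miss.

For new lines, keep serum for the outgrowth and first one or two passages, since serum-free outgrowths fail to passage. Then switch permanently to N2B27, keeping MEFs, 1,000 U/ml LIF, 1.5 µM CGP77675 and 3 µM CHIR99021.

Meanwhile, thaw the earliest stocks, switch them too, bank plenty and inject by about passage 10 to 15 unless retesting shows methylation holding. Changing medium won't restore lost imprints, although screening subclones may rescue a valuable edited line.

If methylation still falls, delete both DMRs, which can rescue later passages too. Breed the deletions out afterwards.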